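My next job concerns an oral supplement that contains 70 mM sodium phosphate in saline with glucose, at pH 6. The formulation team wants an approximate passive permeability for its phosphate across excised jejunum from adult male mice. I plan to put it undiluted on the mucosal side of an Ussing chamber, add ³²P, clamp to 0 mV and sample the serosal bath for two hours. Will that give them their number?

The routine calculation divides absorptive flux by donor concentration, and its weakness is that it credits everything that crosses to diffusion. That would matter at 2 mM, where this tissue absorbs faster than it passes phosphate backward, I suspect with a carrier's help. Down there I'd need a reversed gradient at zero voltage before using the word passive.

But this supplement goes on undiluted at 70 mM. At that strength, in this tissue and buffer, flux is much greater and nearly the same from either side. Any carrier has long since leveled off while diffusion has gone on increasing. One direction will do.

After 30 minutes of equilibration at 37 °C, I'll apply the supplement and sample at 0, 60, 90 and 120 minutes. The steady flux in µmol/cm² per second, divided by 70 µmol/cm³, gives permeability in cm/s. That describes excised tissue at this concentration, and doesn't tell the team the passive share after a dose is swallowed.

I'll run the plan as written and report the flux as mostly passive.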